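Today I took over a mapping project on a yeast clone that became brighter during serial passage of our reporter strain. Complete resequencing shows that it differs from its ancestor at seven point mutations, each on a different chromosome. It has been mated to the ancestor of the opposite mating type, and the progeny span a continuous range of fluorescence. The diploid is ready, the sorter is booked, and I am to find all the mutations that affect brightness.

The standard approach is to sporulate once, sort the extremes and sequence them. Its weakness is that nearby alleles with opposite effects stay together and mask one another. Between divergent strains, that can hide much of a trait, and I would add two unselected rounds of mating and meiosis before spending time on repeated sorts.

Here, though, the seven mutations sit on seven chromosomes. None has a segregating neighbor, and every pair already has a recombinant fraction of R = 0.5. The apparent effect, a + b(1 − 2R), is simply the mutation's own effect, a. Resolution is no concern either, with one candidate per chromosome. One meiosis will do.

1. I will sporulate the diploid and collect a few million haploids of one mating type.
2. I will correct fluorescence for cell size and sort about 100,000 cells from each 5% tail.
3. To bring out small effects, I will regrow the pools for about 20 hours and re-sort each in its own direction, twice.
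4. I will sequence both pools, along with controls taken before and after a sort that ignores brightness. Giving the control the same regrowth matters, since passaging may have favored mutations that speed growth.
5. At each mutation, I will calculate G = 2Σ O ln(O/E) from the observed and expected counts in the allele-by-pool table, and attach the sign of the frequency difference. Seven isolated sites leave nothing to smooth.
6. I will call mutations whose scores clearly exceed those in the controls. With so few sites, a ratio of control calls to experimental calls is only a crude false discovery estimate.
7. I will repeat the experiment from an independent sporulation and check that the same mutations shift in the same directions.

Even in divergent crosses, reports on extra meioses are mixed, and I would check their value against a single-meiosis map. For this job, I am keeping the sorter booking.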